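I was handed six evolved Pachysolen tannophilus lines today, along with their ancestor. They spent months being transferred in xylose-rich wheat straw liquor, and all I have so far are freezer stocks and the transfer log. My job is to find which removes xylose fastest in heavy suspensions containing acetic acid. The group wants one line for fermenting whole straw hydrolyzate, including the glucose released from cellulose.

My first thought is to grow them all on xylose and be rid of the lag. But in the hydrolyzate they will consume glucose first, then have to turn on xylose metabolism with acid present. If evolution shortened that delay, pre-induced cells would conceal the gain, and I might discard the best line. Their history in xylose-rich liquor doesn't tell me which trait improved.

So I need fourteen precultures per replicate: all seven strains in defined medium with 50 g/L glucose, and again with 50 g/L xylose. I'll harvest at a matched stage and verify that sugar is left, since glucose-starved cells may already be escaping repression. After a sugar-free wash, I'll pitch straight away at OD 45.

Each inoculum goes into 75 g/L xylose with 0, 5, 10 or 15 g/L acetic acid, all at equal pH and aeration. Without the zero, I couldn't tell a generally quick switcher from one that switches well in acid. I expect the glucose-grown cells to suffer more as acid rises.

For each flask, I'll compute q as the drop in xylose concentration divided by (hours × mean biomass concentration). The common window must open at pitching and close before the fastest flask exhausts its xylose. Fitting only the steep part would throw away the lag I need to see. I'll log ethanol yield as well.

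Then I'll make two rankings against the ancestor and calculate q(glucose-grown)/q(xylose-grown) as each strain's switching index. Support for reversed rankings is slim and comes from another yeast, so I'll test the strain × preculture interaction before claiming one or merging the data. If the lists disagree, our feed makes the glucose-grown list the one to follow.

Last, I'll run the leaders in real straw hydrolyzate and check rates per liter as well as per gram, in case they grow badly there.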